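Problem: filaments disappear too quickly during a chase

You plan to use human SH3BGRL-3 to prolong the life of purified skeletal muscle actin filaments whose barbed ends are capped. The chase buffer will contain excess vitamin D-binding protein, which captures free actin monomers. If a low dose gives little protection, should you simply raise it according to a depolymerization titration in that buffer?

Yes. Depolymerization understates SH3BGRL-3 when the goal is to block pointed-end growth, which on this actin takes about a hundredth as much protein or less. Your buffer captures the monomers that growth would require, and your goal is to slow subunit loss. The titration therefore measures the relevant activity, regardless of what causes that difference.

Fit the decay at each dose and normalize to the rate without SH3BGRL-3. Use the lowest concentration that preserves enough polymer for the length of your chase.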